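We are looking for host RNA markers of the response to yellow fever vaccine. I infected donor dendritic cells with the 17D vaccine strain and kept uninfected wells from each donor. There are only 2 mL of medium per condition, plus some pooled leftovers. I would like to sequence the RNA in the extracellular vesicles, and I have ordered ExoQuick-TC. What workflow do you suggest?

Give all your clarified media, controls too, 1 U/mL RNase A followed by an hour at 56°C, detergent-free. Otherwise vaccine virions will precipitate with your vesicles and contaminate the libraries. Heat should open the virions preferentially, letting the enzyme destroy RNA that heat alone would leave behind. Next, centrifuge for 15 minutes at 3,000 × g and 4°C, precipitate the supernatant, and dissolve the drained pellet in strong denaturant.

I am extrapolating from West Nile virus, so try your leftovers first, under usual containment, checking plaques, viral RT-PCR and vesicle integrity.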